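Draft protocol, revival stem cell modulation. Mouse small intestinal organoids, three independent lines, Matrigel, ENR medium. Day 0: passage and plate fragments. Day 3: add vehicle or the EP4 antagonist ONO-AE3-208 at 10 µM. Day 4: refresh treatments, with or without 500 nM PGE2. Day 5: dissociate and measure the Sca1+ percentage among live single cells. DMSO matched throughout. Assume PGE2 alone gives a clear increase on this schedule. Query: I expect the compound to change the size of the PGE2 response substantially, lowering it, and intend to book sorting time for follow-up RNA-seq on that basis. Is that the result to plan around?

For your expectation to hold, PGE2 has to act mainly through EP4 in these cells, the compound has to block that receptor, and the Sca1 percentage has to follow. The receptor is the first thing I would question, since PGE2 has four and another could carry the response. In mouse small intestinal epithelium, though, EP4 is the well established route to both organoid swelling and the YAP-associated regenerative program that includes Sca1. Your cultures also lack the stroma that might offer an indirect route.

Could the agonist outcompete the drug? ONO-AE3-208 has low nanomolar affinity for EP4, and you are using a twentyfold excess over PGE2, with a day of pretreatment and a refresh. Even with considerable loss to protein and Matrigel, that leaves a wide margin. The dose could also engage other prostanoid receptors, particularly EP3, but that matters more for attributing the effect to EP4 than for whether the response shrinks.

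Then there is the readout. Sca1 also rises with injury and interferon signaling, so a stressful compound could raise it independently and disguise the blockade. Your antagonist-only arm would reveal that, and selective death large enough to distort the percentage should generally show in the live gate. Passaging induces a regenerative state too, but it should be subsiding by the time you add PGE2, and the clear increase you stipulate means there is room to see inhibition. Matched DMSO and three independent lines cover the solvent and a peculiar culture.

None of these gives me a good reason to doubt the prediction. I would plan around a substantially smaller PGE2 response, possibly close to abolished, judged as the PGE2 increment with antagonist against the increment with vehicle in each line. I am confident of the direction and less sure of the completeness. Go ahead and book the sorter.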